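Reaching the first milestone doesn't show that a process will finish. When antibiotic-treated mice are tube-fed donor faeces, their gut bacteria return to normal abundance within days, as they would with no donor at all. A donor-like mix takes about a week, so counting bacteria declares success too soon. Any milestone shared by successes and failures can mislead in this way.

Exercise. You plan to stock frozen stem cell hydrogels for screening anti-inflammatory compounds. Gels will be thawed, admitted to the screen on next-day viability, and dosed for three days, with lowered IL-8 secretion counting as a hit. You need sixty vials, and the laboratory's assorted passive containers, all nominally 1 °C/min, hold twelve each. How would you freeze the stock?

Solution. Admission depends on a milestone that injured gels can also reach. Viability resembles bacterial abundance, and normal secretion resembles the correct community. You would overrate the stock, and weak gels from one container could make inactive compounds look like hits. Unlike the mice, these gels may worsen while you wait.

Nominally equal containers can span a threefold range of cooling times. The faster cooling is probably why some gels pass at one day, yet secrete several times less, stop growing and lose cells later. Record about four curves per loaded container, using a probe in a dummy vial, and keep those taking about 30 minutes from −10 to −40 °C. Standardize starting temperature and shelf. Before making the stock, check pilot gels from each against unfrozen gels for IL-8, total cells and death at 24 and 96 hours.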